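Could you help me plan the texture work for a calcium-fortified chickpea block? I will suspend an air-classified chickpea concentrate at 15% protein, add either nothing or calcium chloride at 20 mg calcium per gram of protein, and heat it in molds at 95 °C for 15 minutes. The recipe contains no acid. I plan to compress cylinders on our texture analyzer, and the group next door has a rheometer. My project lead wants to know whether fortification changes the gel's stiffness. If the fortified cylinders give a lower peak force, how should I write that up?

What catches my eye is calcium chloride going into an air-classified pulse concentrate that will be heated without acid. In pea, lentil and faba bean concentrates treated this way, calcium lowers compression hardness while the small-strain storage modulus, G′, shows no clear change. Your peak force is a hardness, taken at large deformation, where voids concentrate stress. Your lead is asking about stiffness, which G′ measures on a barely deformed gel. It isn't established that chickpea behaves like those three pulses, so book the rheometer and check it directly.

1. Make one batch of suspension and divide it into replicate portions with and without calcium. Give them all the same heat treatment, and prepare enough for both instruments.
2. Compress the cylinders as planned, keeping dimensions and settings constant, and record the peak force as hardness.
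3. On separate specimens, run a strain sweep for each formulation to find the linear range, where G′ does not depend on strain.
4. Measure G′ within that range at one frequency, such as 1 rad/s. This is the step that answers your lead's question.
5. Cut open a gel of each kind and photograph the faces at the same scale, noting any voids.
6. Compare the fortified gels with the controls for hardness and for G′ separately, taking the scatter among replicates into account.

If you see larger voids with calcium, don't write the softness off as an air artifact. Trapped bubbles are one possible cause, but a coarse, brittle network is another, and these measurements won't separate them.

If both readings fall, you can report a gel that is less hard and less stiff. If hardness falls while G′ holds or rises, hardness is not tracking stiffness in your chickpea gel. In that case, tell your lead that fortification lowers hardness, and send the G′ result and photographs with that statement.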